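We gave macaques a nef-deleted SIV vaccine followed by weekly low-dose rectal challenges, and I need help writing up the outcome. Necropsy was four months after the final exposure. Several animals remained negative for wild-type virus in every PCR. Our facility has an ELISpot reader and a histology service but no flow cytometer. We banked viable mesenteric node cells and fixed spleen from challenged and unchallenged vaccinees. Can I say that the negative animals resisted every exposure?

Any of those exposures could have started an infection that was contained before sampling caught it. The protein absent from your vaccine gives you two further ways to look.

First, run an IFN-γ ELISpot on the node cells with overlapping Nef peptides. Remove every peptide that the vaccine could encode, since a retained fragment would make vaccination look like infection, and confirm that the deletion has not been repaired. Subtract medium-only spots, include a positive control, and set the threshold using unchallenged vaccinees. Percentage cutoffs from cytometry do not transfer to spot counts.

Second, have spleen stained with an antibody that sees only wild-type Nef, and read it blind beside uninfected, vaccine-only and challenge-only tissue. A blank section does not cancel a T cell response, as memory can outlive antigen.

List aviraemic animals with repeatable traces as probably having controlled or cleared infection, separately from overt cases and from those negative throughout. The evidence for this interpretation is limited, so retest positives on another vial. For complete negatives, claim only that you found no evidence of infection.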